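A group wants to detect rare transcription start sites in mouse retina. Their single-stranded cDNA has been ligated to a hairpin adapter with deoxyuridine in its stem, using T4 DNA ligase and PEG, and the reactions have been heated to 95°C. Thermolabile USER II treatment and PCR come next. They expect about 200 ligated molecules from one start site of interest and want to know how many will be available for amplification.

**1. Why not add the enzyme directly and count on all 200?**

Only about a tenth, roughly 20, would open in that mixture, although free adapter cuts well in ligation buffer. Closed hairpins amplify poorly.

**2. What should they do?**

They should column-purify, digest in fresh CutSmart at 37°C for 15 minutes, and purify again.

**3. How many molecules would then be usable?**

Multiplying 200 by both recoveries and the cleaved fraction, each roughly 0.9, gives around 140. Trace material may recover less well, so they should check with a product-sized oligonucleotide.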